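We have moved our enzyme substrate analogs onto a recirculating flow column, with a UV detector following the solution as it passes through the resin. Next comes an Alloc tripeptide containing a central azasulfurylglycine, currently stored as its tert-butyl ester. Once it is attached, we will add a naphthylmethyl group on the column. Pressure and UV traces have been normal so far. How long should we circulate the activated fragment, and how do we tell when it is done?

Most people would unmask the acid, circulate it with activator until the UV trace levels off, and accept a negative Kaiser test. Both signals can look fine when most chains have gained only one residue. With hydrogen on its sulfonyl-bound hydrazide nitrogen, the activated tripeptide can break up and hand over just its N-terminal amino acid. Longer circulation cannot repair that.

Change the fragment first. React the ester in aqueous dioxane with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), allowing 1 hour at 0 °C and 18 hours at ambient temperature. After chromatography, expose it to 1:1 TFA/dichloromethane for 1.5 hours.

Circulate this protected acid with diisopropylcarbodiimide and HOBt, all at 1.25 equivalents in DMF, for 18 hours. Cap with acetic anhydride, then pass 20% piperidine through twice for 30 minutes to open the alkylation site.

This advice rests on a single peptide family, so judge completion by LC-MS of material cleaved from a few beads. Look for an unwanted Alloc-bearing peak two residues short before introducing your bromide.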